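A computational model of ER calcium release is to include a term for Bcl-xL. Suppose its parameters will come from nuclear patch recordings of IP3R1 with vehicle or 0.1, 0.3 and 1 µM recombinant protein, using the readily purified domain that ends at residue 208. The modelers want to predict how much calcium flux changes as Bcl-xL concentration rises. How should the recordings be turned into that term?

Mean flux is J = N × j × Po, where N counts channels, j is flux through an open channel and Po is open probability. With N and j fixed, the required multiplier is R(c) = Po(c)/Po(vehicle) at protein concentration c.

But R belongs to the molecule in the pipette. For full-length Bcl-xL, R is below one at 1 µM and closer to one at the lower doses. For the proposed anchorless domain, R is indistinguishable from one at 1 µM. The model would therefore omit a real inhibition. The first step follows: measure residues 1–233, keeping the truncation for comparison.

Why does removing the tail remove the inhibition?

The missing tail itself is responsible, and gross misfolding is not, since the shortened protein is helical and more heat-stable. How the tail helps at the channel is unknown. It is no family rule, because purified anchorless Bcl-2 still inhibits.

Second, c must describe intact protein. Bacteria sometimes clip the tail, unnoticed by N-terminal tags or ordinary gels, so verify it by intact mass or isoelectric focusing. For clipped material, first try inclusion bodies or nanodisc-inserted cell-free protein. Both are full-length sources whose channel activity still needs testing.

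Third, R near one could reflect a bad batch, so obtain independent evidence. Titrate 8–500 nM against dye-loaded liposomes with 100 nM Bax and 20 nM cBid. Release divided by release without Bcl-xL should reach one half near 20 nM.

Fourth, R depends on agonist, and inhibition vanishes at 10 µM IP3. Record matched doses of both constructs with 1 µM IP3, 200 nM Ca²⁺ and 5 mM ATP. Repeat at 100 nM IP3 to check for sensitization, which remains disputed.

Finally, compare the curves. Equal inhibition permits either construct in those conditions. Two flat curves call for checking liposome activity, agonist and a purified anchorless Bcl-2 control. A flat truncation curve alone calls for higher doses before declaring inactivity. The anchor's role in cells needs its own comparison, so fit the full-length data and label the term as measured with purified protein.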